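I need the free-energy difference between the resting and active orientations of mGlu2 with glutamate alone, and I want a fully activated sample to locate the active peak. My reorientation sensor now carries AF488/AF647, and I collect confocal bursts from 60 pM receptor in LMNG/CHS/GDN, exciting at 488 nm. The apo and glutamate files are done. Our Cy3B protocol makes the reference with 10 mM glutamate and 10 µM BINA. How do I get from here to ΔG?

Most people would copy the Cy3B reference recipe and start fitting. However, 10 µM BINA adds fluorescent background at 488 nm. This buries dim bursts, and uncorrected donor-channel counts pull the reference peak toward lower FRET, biasing every fit that relies on it.

1. Make the reference with 1 µM BINA and 10 mM glutamate. This should leave bursts distinguishable while fully reorienting the receptor. Match the solvent across samples.
2. Record a protein-free blank for each condition. The evidence for this background is qualitative and comes from one setup, so check that yours lies well below the burst-search threshold.
3. In each channel, subtract background rate × burst duration from the raw counts, then apply your usual FRET corrections.
4. Verify on the Cy3B reorientation sensor that 1 and 10 µM give the same active fraction.
5. Fix the active peak's position and width from the new reference, and fit the glutamate histogram.

If two states describe the data, ΔG = −RT ln[f/(1 − f)], where f is the active fraction with glutamate alone.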